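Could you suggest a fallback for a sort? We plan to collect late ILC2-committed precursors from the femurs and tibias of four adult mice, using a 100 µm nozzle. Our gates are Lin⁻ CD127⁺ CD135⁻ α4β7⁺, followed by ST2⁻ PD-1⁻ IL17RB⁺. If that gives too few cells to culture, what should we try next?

Look at what gets eliminated before your stage markers are consulted. A fixed requirement drawn from the best-known cases can exclude an entire class of real ones. Genome analysts meet this when they demand a minimum length for DNA carried by mobile elements: tiny segments vanish, however many genomes they search.

Your equivalent is α4β7 positivity. This integrin wanes as IL17RB appears, so once ST2⁺ cells are excluded, hardly any late precursors remain in that gate. They would seem scarcer than they are, and extra mice would suffer the same proportional loss.

Drop the α4β7 gate from the first sort onward. Collect Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells, setting boundaries with fluorescence-minus-one controls. You want the IL18Rα-positive side because that receptor outlasts commitment and fades only after ST2 appears. Keep recording α4β7 and overlay it afterwards. It should be low on your targets and high on PD-1⁺ IL17RB⁻ progenitors.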